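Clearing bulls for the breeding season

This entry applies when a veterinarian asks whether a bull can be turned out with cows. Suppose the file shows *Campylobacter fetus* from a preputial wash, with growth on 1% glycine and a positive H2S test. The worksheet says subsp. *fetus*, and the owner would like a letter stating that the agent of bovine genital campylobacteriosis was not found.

Subspecies *venerealis*, including biovar intermedius, can grow on 1% glycine. This is thinly documented and of unknown frequency, but a letter based on that plate could clear a bull with a notifiable infection.

1. Treat the worksheet name as presumptive. H2S does not settle it, because intermedius and *fetus* are both nearly always positive.
2. Order genetic confirmation, since clearance depends on it. ISCfe1 indicates *venerealis*, within which *tcyB* marks intermedius. Both have occasional exceptions, so settle conflicts by genome phylogeny.
3. If only biochemistry is available meanwhile, run genotyped strains of both subspecies, including intermedius, at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Use our medium, standardized inocula, duplicates and blind reading, because the boundary may vary with conditions.
4. Try growth above 1.1% as the requirement for *fetus*, but move the cutoff to wherever the controls separate, as this rule has no proven advantage. Overlap or discordant duplicates leave the subspecies undetermined.
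5. Withhold the letter, and advise keeping the bull from cows until the genetic result arrives.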